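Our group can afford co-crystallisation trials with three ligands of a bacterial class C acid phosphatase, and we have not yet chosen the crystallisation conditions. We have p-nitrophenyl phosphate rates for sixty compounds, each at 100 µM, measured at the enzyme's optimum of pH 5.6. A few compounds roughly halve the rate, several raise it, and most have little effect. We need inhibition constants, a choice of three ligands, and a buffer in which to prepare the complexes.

A ranking from these rates could omit the best ligand and put the complexes in the wrong buffer. For a competitive inhibitor at concentration I and substrate concentration S,

v = Vmax·S/[Km(1 + I/Ki) + S].

Dividing by the uninhibited rate gives

R = (Km + S)/[Km(1 + I/Ki) + S].

Vmax cancels, so high activity does not itself make inhibition stronger. Km and Ki remain, and both can depend on pH. This model also cannot give R above one, so it cannot rank your stimulators, which might inhibit at pH 8. The candidates must therefore be measured at both pH values before any are cut.

1. Prepare 50 mM acetate at pH 5.6 and Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100.
2. Establish linear time courses, starting with 15 nM enzyme and 1 mM substrate. Add time or enzyme where the reaction is slow.
3. Test all sixty in both buffers at 100 µM, adding 1 mM for soluble compounds that may bind weakly.
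4. Stop timed 60 µL samples in 100 µL of 3 M NaOH to equalise colour development. Read at 405 nm, subtract enzyme-free blanks, and calculate R against the vehicle at the same pH.
5. Retain everything that reproducibly inhibits at either pH, without averaging. Give stimulators a dose series across pH, and check the construct using tag-free protein and size-exclusion chromatography.
6. Measure Km at each pH, since its shift alone changes R. Vary S and I at the inhibitory pH, compare the competitive model with alternatives, and fit Ki.
7. Confirm in a second buffer, choose the three strongest inhibitors, and prepare each complex at its inhibitory pH. Retest if crystallisation requires another pH.

Reversal has little evidence behind it, so let your paired measurements decide. They will neither locate a crossover nor guarantee crystals.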